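Choosing the reagent dose for labeling ketones in natural organic matter

In reductive amination of river organic matter followed by solid-phase extraction, excess ammonium acetate and sodium cyanoborohydride can lower the nitrogen-containing signal in negative-mode mass spectra. A fivefold excess over the recipe below can roughly halve it, so someone who adds reagent to be safe may get what looks like an underdose.

The cause is unknown. Less amine may form, or less may be recovered and detected, perhaps because the extra acetate raises the extraction pH. Extracted nitrogen also falls, though less, which argues against ionization as the whole explanation.

Use 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, which gives more signal than fivefold lower or higher doses. For 2.0 mg of sample containing 0.0519 mmol of oxygen, add 40.0 mg of ammonium acetate in 1 mL of anhydrous methanol under argon, then 6.52 mg of sodium cyanoborohydride after 30 minutes. Omit molecular sieves, which cost carbon recovery for little gain.

React at room temperature for 48 hours, or 168 hours if conversion matters more than carbon recovery. Even then, reacting peaks shrink on average by about half at best. The remainder may include unreacted ketones alongside ketone-free isomers, so report ketone estimates as lower bounds. Evaporate the methanol, redissolve in 250 mL of pH 2 water and extract on a 1 g PPL cartridge, using a fume hood because acid can release hydrogen cyanide.

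Search for gains of 1.0316 Da per ketone, or 2.0287 Da with nitrogen-15. Require the product-to-precursor intensity ratio to exceed that in reagent-free controls by a factor tuned on control replicates, about 1.5–1.8 for unlabeled reagent. This suppresses false positives but may miss real products.

The drop is known for Suwannee River NOM 2R101N with both reagents raised together. It shouldn't be assumed for other materials, concentrations or workups. In general, signal measured after cleanup reflects recovery as well as reaction yield.

With similar material, bracket the dose once. Run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents, plus a 10/2 pair topped up to 50/10 just before workup. Record the pH before extraction, and compare nitrogen-containing signal and extracted nitrogen per carbon.

More reagent is right when the reaction is underdosed. The standard 10/2 dose needs no bracketing for simple ketones whose yield you measure directly, or for merely showing nitrogen uptake.

If the high dose matches or beats 10/2, use the lowest dose that gives the maximum. If both the high dose and the topped-up pair drop, try correcting the pH or desalting, then retest. If only the high dose drops, stay near 10/2 and extend the time when you need more conversion.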